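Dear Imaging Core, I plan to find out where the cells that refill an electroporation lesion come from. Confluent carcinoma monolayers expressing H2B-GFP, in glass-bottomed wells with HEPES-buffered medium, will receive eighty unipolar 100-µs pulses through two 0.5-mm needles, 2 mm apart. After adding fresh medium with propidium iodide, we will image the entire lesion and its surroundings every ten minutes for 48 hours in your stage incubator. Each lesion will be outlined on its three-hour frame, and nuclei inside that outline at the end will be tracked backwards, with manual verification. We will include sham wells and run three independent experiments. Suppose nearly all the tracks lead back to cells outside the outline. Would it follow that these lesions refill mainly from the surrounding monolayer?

I picture a cell between the needles as the pulses arrive. Its membrane opens, it swells, and it either reseals or dies. Close to an electrode, it also meets a pH swing that HEPES may not contain, because unipolar pulses drive electrolysis. Acid near the anode could dim its GFP, so I wonder whether a survivor could go unseen. However, a living cell should regain fluorescence as its pH recovers or it makes new protein. Traced backwards, its nucleus would first appear inside the outline, which would not give the result you describe unless it were wrongly joined to another track.

Such mistakes seem unlikely to dominate. At a rough speed of up to a micrometre per minute, a carcinoma cell moves no more than about one nuclear diameter between frames. You also image the whole lesion and check tracks manually. Dead nuclei can retain H2B-GFP, but they should stain strongly with propidium iodide, and counting them would inflate the inside contribution anyway.

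Next I consider a cell at the margin, still leaky when the dye arrives. It could stain, recover and be enclosed by the outline, but its descendants would then trace to the inside. By three hours, most resealing should be over, while migration will have moved the edge only modestly, and the earlier frames record that movement. Cells just outside may have been reversibly permeabilised, yet they still belong to the surrounding monolayer.

Finally, a loosened but living cell might leave with the medium change. In tissue it might have stayed and regrown, but your question concerns these lesions, and its removal does not falsify the origin of the cells that actually refill them.

I would go ahead as planned. If nearly all tracks lead outside, I am fairly confident that these lesions refill mainly from the surrounding monolayer over 48 hours. The risk of overlooking a large contribution from internal survivors is low, because you start from the final occupants.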